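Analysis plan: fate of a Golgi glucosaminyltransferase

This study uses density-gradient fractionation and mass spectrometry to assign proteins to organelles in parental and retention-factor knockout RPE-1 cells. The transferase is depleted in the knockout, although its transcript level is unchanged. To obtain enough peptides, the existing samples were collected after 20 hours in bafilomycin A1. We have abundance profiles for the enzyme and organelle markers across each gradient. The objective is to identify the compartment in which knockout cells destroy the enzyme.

Simply assigning the enzyme to its best-matching marker profile could wrongly name the Golgi as the site of destruction. Extended bafilomycin exposure can preserve poorly retained proteins there, seemingly by stopping their departure. A gradient would reflect this displacement just as a microscope would. The existing profiles will therefore describe treated cells only. Because the block has not been established through transport rates and varies by cell line, we will not assume its size.

The primary analysis will use new samples prepared without bafilomycin. Each genotype will be split between no treatment and E64d, leupeptin and pepstatin A for the last 24 hours. Cells will take up dextran-coated magnetite for 24 hours before a 24-hour chase. Following detergent-free homogenization, lysosomes will be recovered magnetically from postnuclear supernatants and assessed for Golgi and endoplasmic reticulum contamination.

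We will immunoblot these fractions, because summed peptide intensities do not distinguish intact enzyme from its remnants. Blots will retain the low-mass region and include long exposures, preferably detecting an endogenous tag on the cytosolic tail. For precursor, mature enzyme and fragments separately, we will calculate band intensity divided by LAMP1 intensity. We will then compare genotypes within each treatment, and treatments within each genotype.

Increased enzyme with fragments in untreated knockout lysosomes will count as support for delivery. A low value will not count against it, as digestion can remove most of what arrives. An excess over parental lysosomes that appears with protease inhibitors will also support delivery. Negative findings in both arms will be reported as inconclusive.

Both arms will also be immunostained, with background set by transferase-null cells and Golgi and lysosomal signals each divided by the cell total. Missing staining may reflect a digested epitope. Secondary analyses will test whether bafilomycin lowers fragment levels and, if the enzyme undergoes cleavage, whether inhibiting its processing protease alters lysosomal recovery.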